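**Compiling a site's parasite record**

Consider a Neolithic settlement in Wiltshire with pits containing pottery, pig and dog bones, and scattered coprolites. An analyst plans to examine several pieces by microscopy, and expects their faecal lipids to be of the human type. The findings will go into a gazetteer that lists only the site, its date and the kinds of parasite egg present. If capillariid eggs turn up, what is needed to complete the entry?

Identify the eggs carefully, recording their dimensions, shell features and archaeological context. That is sufficient for this entry. The producer would matter if the analyst were claiming human infection, since lipid-identified human coprolites from such British sites can carry abundant dog DNA and might be canine. A gazetteer of presence makes no claim about hosts, and the eggs were at the settlement whichever species passed them. No host DNA test is required. Complete the microscopy in the ordinary way and list capillariid eggs as present at the site.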